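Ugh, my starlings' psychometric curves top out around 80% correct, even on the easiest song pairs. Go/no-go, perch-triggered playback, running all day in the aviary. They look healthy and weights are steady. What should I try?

My best bet is that the birds hear the difference, but all-day testing includes many trials they aren't really working on. Split the errors on easy pairs into misses and false alarms, by bird and hour, then try the matching fix.

1. Mostly misses, especially in runs, suggest casual landings or satiety. Require a perch hold of about a second or an initiating peck, and provide other attractive perches. If misses follow meals, shorten feeder access and check for spilled food, keeping an eye on weights.

2. Mostly false alarms suggest that guessing is too cheap. Lengthen the timeout to perhaps 10 to 20 seconds, repeat failed no-go trials (excluding repeats from analysis), and open the response window only once the informative part of the song has played.

3. Both kinds, clustered at busy times, point to masking or interference from other birds. Record at the perch and screen off the station.

Change one thing for several days, keeping at least half the trials easy, and aim for 90% or better. If errors stay evenly spread, retrain on one easy pair in short, individual sessions, since the rule may be shaky.

Your existing curves are probably usable, but fit them with a free lapse rate, because forcing the top to 100% distorts threshold and slope.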